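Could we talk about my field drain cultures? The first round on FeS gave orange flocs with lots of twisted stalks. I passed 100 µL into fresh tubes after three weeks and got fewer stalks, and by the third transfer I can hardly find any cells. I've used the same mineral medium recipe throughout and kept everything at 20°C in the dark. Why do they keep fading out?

Most likely you're transferring too late. Stalk formers such as Gallionella often peak within a week or so, then die back as the gradients run down. The stalks persist, so a good-looking three-week-old floc may hold few live cells.

Restart from fresh drain material and transfer every five to seven days, taking 100 µL from the youngest part of the band or floc. Check with a DNA stain for bean-shaped cells at the stalk tips.

If they still fade, I'd consider these, in order:

- The medium may lack something the original sample supplied. Add 1 mL/L each of fresh Wolfe's vitamins and trace minerals after autoclaving, and match the drain's major ions or replace a quarter of the water with filter-sterilized drain water.
- Your FeS may have aged, especially if the blanks rust less than they used to. Make a new batch and store it without air.
- If your medium is liquid, cells may sink with their oxides onto the FeS, where oxygen is nearly zero. If your flocs collect there, set a slanted FeS plug on a plain agarose base, leaving an FeS-free shelf beside it and an air headspace. This may not suit stalk formers, so keep your usual tubes alongside.
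- The pH or temperature may favour competitors. Aim for pH 6.2 to 6.5, and try 12 to 15°C if the drain runs cold.

To separate these, run weekly transfers in duplicate with your usual medium, added drain water, new FeS, a shelf if relevant and cooler incubation. If all survive four passages, timing was the problem. Keep each parent tube in the fridge until its successor grows. Should nothing last, use filtered drain water for the whole top layer and work with early passages.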